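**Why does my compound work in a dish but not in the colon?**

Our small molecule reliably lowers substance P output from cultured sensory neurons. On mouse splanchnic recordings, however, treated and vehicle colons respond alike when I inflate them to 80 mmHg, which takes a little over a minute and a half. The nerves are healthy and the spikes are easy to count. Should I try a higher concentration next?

**Best answer:** Change the distension first. Such quick inflation recruits no detectable substance P contribution, leaving your molecule little to inhibit. Fill at 1 mL/h to 120 mmHg, taking around 10 minutes, and peptide signalling should supply about a third of the response. Before dosing, run two 40 mmHg ramps at that rate. Express baseline-subtracted test firing as a percentage of the second one's peak increase, and compare with separate vehicle colons. Evidence for this is sparse, so check that 10 µM aprepitant lowers firing on your rig before trusting any negative.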